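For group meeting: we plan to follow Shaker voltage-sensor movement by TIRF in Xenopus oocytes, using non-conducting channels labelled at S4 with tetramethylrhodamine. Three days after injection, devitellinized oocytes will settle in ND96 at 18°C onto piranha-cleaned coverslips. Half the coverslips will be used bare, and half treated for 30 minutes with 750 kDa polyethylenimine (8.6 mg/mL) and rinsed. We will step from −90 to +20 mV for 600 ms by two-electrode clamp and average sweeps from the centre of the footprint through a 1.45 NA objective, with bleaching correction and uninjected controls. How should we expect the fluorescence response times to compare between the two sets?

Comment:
Our first instinct might be that polyethylenimine, being an adhesive, will pull the membrane closer and either slow the response or just brighten it. But a slow fluorescence change could come from a slow sensor or from a normal sensor receiving its voltage late. Our electrodes control the interior relative to the bath, while the membrane we image has to charge through the film of saline between oocyte and glass.

So we need to consider that film on each surface. Devitellinized membrane sticks very tightly to freshly cleaned glass, much as it does to a patch pipette. If we assume a footprint radius of 150 micrometres and a one-nanometre gap filled with ND96, the centre charges with a time constant of roughly 30 milliseconds, and membrane folds or tighter sealing could stretch that to hundreds. Shaker's main S4 movement at +20 mV takes a few milliseconds. A 750 kDa polymer should leave a hydrated, ion-permeable cushion that holds the membrane off the glass even while gripping it. Ten nanometres would cut the delay about tenfold.

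Could the polymer's positive charge matter more? It might shift activation, but ND96 screens charge within about a nanometre, and our step spans most of the activation range, so we would expect only a modest change in rate. A wider gap also weakens evanescent excitation, but that alters amplitude without altering timing. Bleaching and labelled endogenous proteins could add a slow drift, though our correction and uninjected oocytes cover those. Using non-conducting channels removes ion accumulation in the cleft, but the capacitive current still has to get through.

We should therefore expect markedly slower responses on bare glass, probably tens to hundreds of milliseconds, and faster ones on polyethylenimine, closer to the true sensor kinetics. We can be fairly confident of the direction and much less so of the size, since surviving microvilli could keep the bare cleft partly open and we do not know the rinsed coating's thickness.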